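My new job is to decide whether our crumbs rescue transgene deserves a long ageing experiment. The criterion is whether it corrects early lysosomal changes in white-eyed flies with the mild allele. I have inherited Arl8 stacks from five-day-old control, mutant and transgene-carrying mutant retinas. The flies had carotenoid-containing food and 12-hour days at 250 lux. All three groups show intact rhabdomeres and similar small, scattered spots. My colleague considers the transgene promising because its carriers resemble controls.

Images like these reflect both genotype and the light the flies received. This mutant's Arl8 compartments enlarge only with light and vitamin A, probably because rhodopsin turnover burdens degradation. Our unrescued mutants also resemble controls, so I have no defect against which to judge rescue. The controls also lack their normal Arl8 rows, which points to insufficient light. That is an inference, since the minimum intensity is unknown, but I can check it.

I will rerun all three groups for five days at 25°C, with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. This allele's retina tolerates that for ten days. Leaving the lamps on would create clusters in controls and erase the contrast.

After dissecting six hours into the day, I will confirm rows in controls and intact rhabdomeres with phalloidin. Then I will divide spot size and intensity by the control means, treating flies as replicates. I can recommend the ageing experiment if unrescued mutants show an increase and the transgene reduces it.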